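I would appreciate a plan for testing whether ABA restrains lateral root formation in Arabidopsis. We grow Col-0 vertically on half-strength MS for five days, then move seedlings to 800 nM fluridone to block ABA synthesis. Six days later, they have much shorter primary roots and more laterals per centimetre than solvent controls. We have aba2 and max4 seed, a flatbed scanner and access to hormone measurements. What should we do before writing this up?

First establish where and when branching changes. Fluridone increases lateral number on root present at transfer, apparently through a temporary auxin rise, but reduces it on later growth. Your density mixes both effects with shortening. Total counts can cancel out, and scoring only new growth misses the increase. The first two steps matter most.

1. Mark every tip at transfer and scan daily. On your old plates, estimate that position from starting root length.

2. At three to four days, count emerged laterals and measure length above and below the mark. Compare each zone with its solvent equivalent. A higher count above the mark cannot be a length artefact. Stage primordia if you need to distinguish additional initiation from faster emergence.

3. For overall density, divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral, leaving out the unbranched tip.

4. Fluridone blocks carotenoid synthesis, so it affects more than ABA. Add back ABA and the strigolactone analogue GR24 separately, and put both mutants on fluridone. Expect wild-type responses and no restored elongation, which would argue against either hormone being the main cause.

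5. Measure auxin at 8 to 24 hours in roots alone, because shoots are not expected to show the rise. Auxin mutants can help, although their resistance is established mainly for elongation.

6. Confirm the target. Another phytoene desaturase inhibitor, such as norflurazon, should reproduce the response, or a resistant enzyme variant should suppress it.

7. Try adding about 20 µM retinal, which can reverse the branching changes in both zones. Assess elongation rescue by day two, as it fades by day three. Retinal depletion and its control of auxin breakdown remain unproven.

Confirm these timings on your plates. Growth inhibition deepens after roughly two and a half days, and tip auxin signalling falls below controls around day six, so your present endpoint combines early auxin excess with later carotenoid deficiency. Keep the transfer design, since seedlings germinated on fluridone have no pre-treatment zone.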